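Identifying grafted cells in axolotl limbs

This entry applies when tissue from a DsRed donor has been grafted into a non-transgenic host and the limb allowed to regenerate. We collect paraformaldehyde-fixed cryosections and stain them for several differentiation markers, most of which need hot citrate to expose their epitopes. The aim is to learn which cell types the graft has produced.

Most people would reach for a 555 secondary, trusting the heat to have cleared the red channel. Yet in larval zebrafish retina, DsRed and YFP can endure a boil that eliminates GFP, and lithium borohydride besides. If that happens here, every donor cell could appear to express the marker. Results differ among labs and may not transfer to axolotl.

1. Record unstained graft sections before and after the exact treatment, at working exposure. This shows what the reporter contributes by itself.
2. Treat an ungrafted, non-transgenic limb identically. It provides the autofluorescence level that complete quenching must reach.
3. Unless that level is reached, exclude 555 dyes from every round and detect markers in far-red. This is the essential precaution, and it leaves DsRed free to identify donor cells.
4. Cut no-primary controls from grafted limbs, since host tissue alone has no reporter to expose.
5. Assign a donor cell's identity only from primary-dependent signal in a separate channel. Mark earlier calls made in red as unresolved, because DsRed could account for them completely.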